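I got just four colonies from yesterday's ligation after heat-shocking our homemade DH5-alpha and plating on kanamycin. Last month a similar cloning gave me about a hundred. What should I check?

My first suspect is the homemade cells losing competence. Transform 100 pg of intact kanamycin-resistant plasmid and plate everything. About 1,000 colonies or more is fine, while under 100 means you need a fresh batch.

If the cells pass, check these in order:

- Recovery may have been too short. Kanamycin needs a full hour in SOC at 37 °C before plating.
- The ligase buffer's ATP may have degraded. Use a fresh aliquot, 50 ng of vector and a threefold molar excess of insert, with a vector-only control.
- The DNA may be scarce or UV-damaged. Check both fragments on a gel, and excise under blue light next time.

Meanwhile, screen all four colonies by PCR or digest, since you only need one correct clone.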